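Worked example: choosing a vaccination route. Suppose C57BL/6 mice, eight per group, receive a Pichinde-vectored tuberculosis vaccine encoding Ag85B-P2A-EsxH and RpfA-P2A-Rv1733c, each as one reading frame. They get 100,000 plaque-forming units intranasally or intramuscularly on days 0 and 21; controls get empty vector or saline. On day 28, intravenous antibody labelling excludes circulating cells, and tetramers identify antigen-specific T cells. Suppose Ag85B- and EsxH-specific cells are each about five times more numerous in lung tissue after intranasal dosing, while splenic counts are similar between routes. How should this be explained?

A T cell primed after intranasal dosing meets antigen on dendritic cells arriving from the airways. It divides, enters the blood and is drawn into lung tissue, where the boost supplies fresh antigen and chemokines that encourage it to stay. A cell primed after intramuscular dosing also expands and reaches the spleen, but has much less reason to stop in the lung.

Could EsxH, lying downstream of P2A, be made too poorly to prime cells? Ribosomes sometimes fail to resume translation there, but EsxH-specific cells are detected and show the same route effect as Ag85B-specific cells. Both routes also use the same construct, so any shortfall is shared and cannot plausibly explain a fivefold difference.

During the few minutes of intravenous labelling, a cell in a lung capillary is coated with antibody, while one in the tissue is sheltered. Both keep their antigen specificity through digestion and staining, and processing losses should be similar between routes. Blood contamination is therefore an unlikely explanation. However, only seven days after boosting, many sheltered cells will still be effectors, so their location does not establish lasting residence.

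The best explanation is that intranasal vaccination promotes local recruitment, expansion and retention of antigen-specific T cells in the lung, while both routes produce comparable systemic responses. This favours the intranasal route for generating lung T cells at day 28. Durable resident memory and better protection would need later sampling and a challenge study.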